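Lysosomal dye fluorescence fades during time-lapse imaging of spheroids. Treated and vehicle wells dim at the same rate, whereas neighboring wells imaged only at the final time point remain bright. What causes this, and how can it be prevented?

The fading is caused by the imaging light, most likely through photobleaching. Your neighboring wells spent the same time in the same conditions and stayed bright, which argues against spontaneous dye loss, and equal fading in vehicle wells argues against a drug effect. Phototoxicity may contribute, because excited dye can damage lysosomal membranes and collapse the pH gradient that retains it.

To distinguish them, image a fresh well with the whole experiment's exposures in quick succession. Similar fading per frame supports bleaching. Then add fresh dye. Recovery of punctate staining suggests that the lysosomes are intact, whereas poor restaining, blebbing or slower subsequent growth indicates damage.

Either way, the fix is less total light. Start with a quarter of your current excitation power, and recover signal with 2 × 2 binning, or higher gain and a wider pinhole on a point scanner. Image every 30 to 60 minutes if the biology allows, and take only a few planes, 10 to 15 µm apart, through the outer region where signal is useful. Focus using brightfield or hardware autofocus, and check that illumination is off between exposures and during stage moves. Spinning disk or light sheet imaging is usually gentler than point scanning.

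If you also image Hoechst, leave it until the endpoint, since repeated violet or UV excitation is particularly damaging. A far-red lysosomal dye is generally easier on cells, and keeping a LysoTracker-type probe in the medium at around 25 to 50 nM allows some replenishment. Check that prolonged exposure doesn't affect growth, and avoid raising the concentration to compensate, as that can disturb lysosomal pH.

Pilot the new settings on vehicle wells, aiming for a final intensity within about 10% of wells imaged only once. You can correct a small residual decline against the vehicle curve, but that won't undo phototoxicity. If substantial fading persists, use separate replicate wells for each time point and image each once.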